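In HEK293 cells, dominant-negative ORAI pore mutants essentially abolish the Fura-2 signal seen when Ca2+ is added back after thapsigargin, yet only partly inhibit carbachol-evoked Ca2+ oscillations. ORAI1-E106Q inhibits oscillations less than ORAI1-E106A, ORAI2-E80Q or ORAI3-E81Q, although all four flatten the add-back. Reading a flat add-back as complete block therefore makes the surviving spikes look independent of ORAI. In fact, deleting all three isoforms makes oscillations run down.

The likely explanation is that store-operated influx too small for Fura-2 to detect sustains the spikes. Alternatively, the agonist may open a store-independent ORAI route that thapsigargin misses.

Either way, judge block in the oscillation assay itself, against a zero-entry control: 5 µM Gd3+ or ORAI1/2/3 triple knockout. Both cause rundown, although this recommendation does not rest on a comparison with other ways of verifying block. Do not substitute 1 mM Gd3+, which also blocks Ca2+ extrusion and sustains spiking without entry. ORAI1 knockout alone is also unsuitable, because it leaves ORAI2 and ORAI3. Its effect in HEK293 cells is disputed, ranging from near-normal oscillations to mostly transient responses, for unknown reasons.

Before assuming complete block, check for remaining entry by either route:

1. Choose conditions where most controls oscillate (HEK293: 10 µM carbachol, 2 mM Ca2+).
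2. Record control and confirmed mutant-expressing cells for 15 minutes, each with and without 5 µM Gd3+.
3. Confirm that every group fires an initial spike and Gd3+ makes controls run down. Otherwise, troubleshoot.
4. If Gd3+ reduces late spiking in mutant cells, report partial block. If they run down like Gd3+-treated controls and Gd3+ adds nothing, accept functionally complete block under these conditions.

Persistence with pore mutants is established for HEK293 cells over about 15 minutes at those concentrations. In carbachol-stimulated HSG salivary cells, however, E106Q largely stops oscillations, much as Ca2+-free buffer does. ORAI1 knockdown also causes rundown in those cells and in leukotriene C4-stimulated RBL-2H3 cells. With other cells, agonists, doses or expression levels, oscillations may persist or stop, so run the check.

The add-back remains the right assay for comparing maximal store-operated entry above its detection limit. After ORAI1 knockout in HEK293 cells, a nearly flat add-back also correctly predicts the loss of sustained Ca2+ plateaus and NFAT nuclear translocation. When your conclusion concerns oscillations, however, call the block complete only if the mutant matches a zero-entry control in that assay.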